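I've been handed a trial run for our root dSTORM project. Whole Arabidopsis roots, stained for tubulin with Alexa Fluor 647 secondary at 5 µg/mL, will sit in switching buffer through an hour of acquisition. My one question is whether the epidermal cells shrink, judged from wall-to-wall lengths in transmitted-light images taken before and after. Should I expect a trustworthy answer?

Stage drift comes to mind first, but it moves both end walls together and leaves their separation unchanged.

This is also a heavily stained, thick specimen under single-molecule imaging, where excess label can drown individual flashes in background and make them coincide. In roots, 5 µg/mL can leave no recognizable microtubules. Labs' experiences are mixed, so anyone wanting filaments should check a dilution series reaching 0.04-0.1 µg/mL, stopping before continuity goes.

That may well happen to these reconstructions, but it only harms answers that depend on fitted blinks. Mine comes from wall outlines in transmitted light, which look the same however crowded the blinking is.

I can expect valid lengths, whether or not the cells shrink. I'll use the staining as written, photograph the same cells at the same focal plane before and after, and compare the paired measurements.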